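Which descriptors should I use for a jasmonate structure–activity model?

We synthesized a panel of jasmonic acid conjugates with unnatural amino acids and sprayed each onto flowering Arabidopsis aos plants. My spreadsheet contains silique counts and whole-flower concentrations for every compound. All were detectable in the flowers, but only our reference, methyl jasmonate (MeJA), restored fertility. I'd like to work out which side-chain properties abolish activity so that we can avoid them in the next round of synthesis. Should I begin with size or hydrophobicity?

Hold off on both, because you don't yet have any compounds you can label inactive. The receptor's natural ligand, jasmonoyl-isoleucine (JA-Ile), would probably land among your failures. It barely restores fertility from a spray, and even unconjugated jasmonic acid performs badly next to MeJA. Your model could steer you away from excellent ligands.

Normalizing to flower concentration won't help. That number doesn't reveal how much reached the anthers of unopened buds at the right stage. Poor access is the likely explanation, although it is inferred from sparse data.

Here is how to get usable labels.

1. Mark the existing negatives as undetermined.
2. Benchmark your spray against 500 µM JA-Ile, with 0.1% Tween-20 vehicle and 440 µM MeJA as the other groups. Treat a minimum of six plants each, daily for fourteen days, and isolate the MeJA group. A MeJA failure means the experiment itself needs repair.
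3. Expect to need a different assay. For ranking side chains, COI1–JAZ binding across several JAZ proteins is a sensible choice, with JA-Ile as the reference, though binding doesn't demonstrate fertility. For that, you could try delivery into the buds, which you would have to validate.
4. Rescreen in plants only after JA-Ile gives repeatable rescue. Use the same application for every compound and retain all three controls.
5. Run aos gh3.10 jar1 in parallel. Check by LC-MS, against extraction blanks and untreated aos, that it forms no detectable JA-Ile from your compounds.
6. Enter both the fraction of plants responding and siliques per plant, discounting one-off siliques.

Flag compounds that rescue only aos as possible JA-Ile precursors. Those that also rescue the triple mutant probably act without JA-Ile, though perhaps through another metabolite. Those that fail beside a working JA-Ile control are weaker or less well delivered, and binding data can help separate the two. Then choose descriptors.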